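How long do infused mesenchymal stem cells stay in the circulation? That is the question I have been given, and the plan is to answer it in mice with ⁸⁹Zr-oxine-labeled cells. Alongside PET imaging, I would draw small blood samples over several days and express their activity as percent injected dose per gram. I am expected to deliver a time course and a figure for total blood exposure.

The tempting shortcut is to treat every count in blood as a cell. Much of it will be zirconium that has come out of the cells, and integrating it would overstate exposure severalfold.

I need deferoxamine on board for the whole experiment. It brings total blood signal down about sixfold, close to what donor DNA indicates. I will schedule 50 mg/kg intramuscularly, starting 30 minutes ahead of the infusion and continuing three times daily, and keep a parallel group without it. I should not expect much difference during the first four hours.

Beforehand, I will grow labeled cells with and without the drug for the same number of days, since prolonged exposure has not been shown to be harmless. Poorer viability, or more label shifting into the medium, would send me to a lower exposure.

For validation, I will convert donor qPCR results using 100 × cells per gram ÷ cells injected. Curves can correlate beautifully at very different heights, so I will compare their areas. If those are close, I will deliver the chelated curve, and if not, the DNA-based one.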